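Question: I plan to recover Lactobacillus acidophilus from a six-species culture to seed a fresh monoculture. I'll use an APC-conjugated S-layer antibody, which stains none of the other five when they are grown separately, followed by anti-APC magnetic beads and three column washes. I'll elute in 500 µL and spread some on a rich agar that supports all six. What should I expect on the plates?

Best answer: Most people would ask about cross-reactivity, but your separate stains make that an unlikely source of trouble.

I'd look at the assumption that everything retained is the thing you labelled. When a method can't tell an object from what touches it, the neighbour gets included. Embryologists meet this when they align scans of stained embryos: signal from a thin surface layer gets assigned to the tissue beneath, probably through limited resolution and poor landmarks.

Your magnet has its own limit, since it holds a whole clump as readily as a single cell. An unlabelled bacterium stuck to a bead-coated one stays through the washes. Expect mostly L. acidophilus, possibly with other species at something like 1% each, though the figure will depend on your mixture. That is plenty to turn your monoculture into a co-culture.

Even a specific antibody can't prevent this, so detach the passengers, which seem to hold on by surface proteins. After antibody and bead binding, wash and remove the supernatant thoroughly, because any serum inhibits trypsin. Resuspend in about 500 µL of 0.25% trypsin-EDTA, leave for 15 minutes at 37 °C, then load the column. Surprisingly, fluorescence and capture survive, although the evidence covers only one strain and antibody. Run an undigested half alongside to check recovery, and identify colonies by sequencing before you seed anything.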